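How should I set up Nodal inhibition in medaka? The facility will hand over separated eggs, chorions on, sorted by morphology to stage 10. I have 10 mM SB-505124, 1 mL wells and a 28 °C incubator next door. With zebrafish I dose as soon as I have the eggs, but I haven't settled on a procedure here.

Bringing a timing habit to a new species can expose embryos at an age they can't tolerate. With freshly fertilized medaka, immediate dosing would do just that: SB-505124 given before the blastula stage makes them disintegrate, for reasons still unknown.

That hazard requires embryos younger than yours. Stage 10 is already the early blastula, so dose on receipt as you normally would. Add 0.75 µL of stock per well for 7.5 µM, give siblings the same volume of solvent, and incubate with the drug left in. From late segmentation, expect absent somites, severe central nervous system defects and frequent cyclopia.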